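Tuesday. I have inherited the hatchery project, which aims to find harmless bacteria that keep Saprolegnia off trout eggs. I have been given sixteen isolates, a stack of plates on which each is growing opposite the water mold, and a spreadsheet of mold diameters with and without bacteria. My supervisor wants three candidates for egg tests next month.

These diameters cannot tell me whether the mold is still alive, so taking the top three could lose a killer. I'll put matching plugs from every mold colony onto fresh agar and divide their new growth by that of untreated plugs. Zero points to death, unless bacteria traveled with the plug. I also need another Saprolegnia strain, since susceptibility may differ, and an inactive bacterium, since any neighbor can slow growth. Then I'll choose using both survival and inhibition, keeping killers and suppressors until the eggs show which works better.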